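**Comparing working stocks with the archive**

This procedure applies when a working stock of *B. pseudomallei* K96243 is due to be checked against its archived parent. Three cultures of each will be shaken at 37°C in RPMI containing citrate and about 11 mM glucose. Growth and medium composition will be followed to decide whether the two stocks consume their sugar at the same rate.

Much of the glucose that disappears from these cultures stays in the medium for hours as gluconate. The peak is about 30–90% of the supply, depending on colony variant, so glucose loss alone overstates consumption. K96243 does this despite having no glucose dehydrogenase in its annotation.

1. **Record the colony variants in each stock, and measure every one being compared.** Nearly identical glucose curves can conceal very different gluconate levels, so a correction cannot be borrowed from another culture.

2. **Sample the starting medium, then collect supernatants over time.** A suitable schedule is 2, 5, 10, 16, 24, 30, 48 and 60 hours, with biomass measured alongside. Gluconate eventually disappears, and a late endpoint alone would give the total while hiding differences in rate.

3. **Quantify glucose and gluconate in every sample.** This step matters most. Proton NMR provides both in one spectrum. There is no need for a 2-ketogluconate term, as that compound is undetectable under these conditions.

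4. **Add the molar concentrations.** Let S = [glucose] + [gluconate]. Each compound has six carbons, so conversion of one into the other leaves S unchanged.

5. **Calculate net consumption as S(earlier) − S(later).** Divide by elapsed time and mean biomass concentration to obtain a specific rate. Do not treat the gluconate peak as the start of its uptake, because the curve shows only the balance of formation and removal.

6. **Check that the biomass is plausible for all the carbon removed.** Include citrate and amino acids, since the cells have those available too.

7. **Compare the stocks over the same intervals.** Set a tolerance beforehand that allows for variation between replicate flasks. Pass the working stock on this test only if its rates calculated from S match the archive's within that tolerance.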